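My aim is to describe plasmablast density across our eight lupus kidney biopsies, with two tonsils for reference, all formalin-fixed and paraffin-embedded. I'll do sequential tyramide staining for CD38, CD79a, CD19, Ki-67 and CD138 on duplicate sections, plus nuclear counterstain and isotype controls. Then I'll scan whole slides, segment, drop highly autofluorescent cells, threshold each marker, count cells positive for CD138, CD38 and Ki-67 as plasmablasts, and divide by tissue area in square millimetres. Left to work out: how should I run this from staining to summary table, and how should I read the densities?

The classification rule determines what the densities mean. Some early plasmablasts lack CD138, so should I require it? Without it, CD38 and Ki-67 would also admit activated T cells and, in tonsil, large numbers of germinal centre B cells. Omitting the earliest cells would matter if I were claiming a census of every plasmablast stage. For describing a consistently defined population across eight biopsies, the rule is suitable, so I will keep it and state it with the results.

I will first use tonsil to set antibody dilutions and confirm stripping between rounds. Duplicate sections and isotype controls will then be stained together and scanned at fixed, unsaturated exposures. After outlining tissue and excluding folds, tears and empty space, I will segment on the nuclear stain and remove highly autofluorescent cells.

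Thresholds will be set against the controls and held constant, with Ki-67 measured in the nucleus and the other markers around it. I will review the triple-positive calls on the images, using CD79a, CD19 and morphology to confirm that they are B-lineage cells and not CD138-positive tubular epithelium. Each section's count will be divided by its analysed area.

The table will have one row per specimen, giving counts, areas, both section densities and their mean. The kidneys will be summarised by median and range with n = 8, and the two tonsils listed individually as references. Raw counts show the precision, since four cells in 5 mm² give 0.8 per mm², and one more cell raises that by a quarter.

I will run the plan as designed and read each value as the density of proliferating CD138-positive, CD38-positive plasmablasts in the sampled tissue, with zero meaning that none were detected in those sections.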